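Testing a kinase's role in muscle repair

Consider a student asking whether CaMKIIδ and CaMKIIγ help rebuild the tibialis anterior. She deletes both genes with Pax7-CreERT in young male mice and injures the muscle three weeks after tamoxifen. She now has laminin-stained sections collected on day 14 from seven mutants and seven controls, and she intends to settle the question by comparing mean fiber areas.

A quick comparison could wrongly dismiss the kinase, because her mutants probably began repair still containing it. Preliminary evidence, which she can check by blotting freshly isolated satellite cells, suggests that CaMKII outlasts its genes by at least three months during quiescence. Proliferation should remove what waiting leaves behind. She should therefore injure new mice of both genotypes after tamoxifen and let them heal for eight weeks. Myoblasts from a subset must then show protein loss on a western blot. The other animals receive a second injury in that muscle, and sections taken 14 days later provide her comparison.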